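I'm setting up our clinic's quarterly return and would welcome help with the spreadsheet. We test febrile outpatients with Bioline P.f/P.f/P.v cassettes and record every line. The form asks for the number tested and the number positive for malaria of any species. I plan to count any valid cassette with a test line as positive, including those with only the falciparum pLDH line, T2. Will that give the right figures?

A test line forms when antibodies on the strip capture parasite antigen from the blood. On your cassette, T2 by itself can come from falciparum or from some malariae and ovale infections. That matters when a report names the species, in which case you would check your lots against PCR, since the behaviour is not uniform across laboratories. Your form asks about malaria of any species, and all three parasites qualify.

Give each patient episode one row. Mark the test valid if the control line appears, and use the repeat result if the first cassette was invalid. Mark it positive if any test line appears within the reading time, even faintly. A cassette with several lines still counts once.

Sum the valid tests and the positives for the quarter. If you want a positivity rate, divide positives by valid tests and multiply by 100, labelling it as rapid test positivity.

Include the T2-only results among your positives and submit the return as planned.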